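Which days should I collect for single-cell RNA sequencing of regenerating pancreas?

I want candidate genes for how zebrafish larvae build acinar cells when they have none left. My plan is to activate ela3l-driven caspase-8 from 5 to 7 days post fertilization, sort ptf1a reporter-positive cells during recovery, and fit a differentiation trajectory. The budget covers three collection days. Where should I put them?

Shift the ablation first, giving 5 µM AP20187 from day 7 to day 9, and count your collection days from that washout.

Your current window leaves around a twentieth of the acinar tissue alive, and proliferating acinar cells reappear quickly. Survivors would enter your ptf1a sort, and the software could join them to a trajectory that you would read as progenitors differentiating. No choice of collection days would give you the empty starting point your question requires. Treatment on days 7–9 leaves virtually no acinar cells, and very few dividing ones appear until about six days after washout.

You will still have a handful of ptf1a-positive, ela3l-negative cells in each pancreatic head, so pool larvae for the first sort. These cells are the likely source of recovery, although assigning that role requires lineage tracing.

With washout on day 9, I would collect on day 12 for the cleared state, day 15 for the return of proliferation, and day 17 for the growing tissue.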